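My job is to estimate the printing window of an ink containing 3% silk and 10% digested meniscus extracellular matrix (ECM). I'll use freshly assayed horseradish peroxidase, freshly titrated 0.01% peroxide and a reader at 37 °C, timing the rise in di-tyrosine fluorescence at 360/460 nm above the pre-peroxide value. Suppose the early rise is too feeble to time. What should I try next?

Anyone would blame stale reagents, but both will have just been checked. What I haven't established is who owns the light in that channel. Whenever a material emits at the target's wavelength, its behaviour gets assigned to the target. Plant microscopists meet this when a chloroplast's natural glow forms a green rim that looks like a fluorescently tagged protein.

Their background invents a signal, whereas mine could erase one. ECM fluoresces here, and is known to fade for about ten minutes once peroxidase and peroxide are both present, possibly through oxidative damage. That could offset the silk's early gain, so I'd infer a lag and promise too long a printing window. Raising the peroxide would deepen the fade, and a peroxide-free control would miss it, just as my starting value does.

So next I'll run 10% ECM alone and 3% silk alone beside the ink, all with identical reagent doses. I'll read before peroxide, straight afterwards and at least every five minutes. I'll zero ECM at the bottom of its dip, record the drop separately, and zero the others at the start. Then I'll compare the ink with the sum of its components, without assuming that they're additive. ECM crosslinking during the dip will remain unresolved, so I'll confirm the setting time mechanically.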